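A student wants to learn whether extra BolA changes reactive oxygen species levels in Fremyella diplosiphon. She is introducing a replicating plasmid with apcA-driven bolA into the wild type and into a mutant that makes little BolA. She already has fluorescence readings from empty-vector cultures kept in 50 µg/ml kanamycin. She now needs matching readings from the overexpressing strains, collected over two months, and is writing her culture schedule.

**1. How do these readings arise, and what could distort them?**

Each reading comes from dye oxidized in a sample of cells grown for many generations under selection. Stronger selection probably favors more plasmid copies, which can push BolA to lethal levels. An overexpressor may therefore last at only about a tenth of the empty-vector dose. Even at 10 µg/ml, she could lose her cultures or mistake the signal of dying cells for regulation by BolA.

**2. How should she choose the kanamycin concentration?**

She should include low-dose plates when selecting transformants. Liquid cultures should start near one fifteenth of the empty-vector dose. For her wild-type host, that means 3.5 µg/ml as a probable ceiling, with a reserve near 2.

For each host, she should test twofold dilutions from 50 down to about 1.6 µg/ml, since the mutant may tolerate more. Plasmid-free cells at the same doses will show which ones still select.

Most importantly, she must continue through several subcultures, because the first flask can grow at around four times the dose that lasts. At every transfer she should pellet a sample and look for blue or pink supernatant, the sign of phycobiliproteins released by lysis. She wants repeated growth, no lysis and a retained plasmid. If plasmid-free cells survive that dose too, she should use early passages and verify the plasmid often, leaving the dose low.

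**3. What must she confirm before comparing fluorescence?**

She needs an immunoblot showing more BolA than in the empty-vector strain at the final dose, because carrying the plasmid does not prove overexpression. She must also repeat the control readings at each host's chosen dose, so that antibiotic exposure matches. The suggested concentrations rest on limited culture observations, plate doses are not established, and the copy-number explanation is untested, so her own passages should settle the choice.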